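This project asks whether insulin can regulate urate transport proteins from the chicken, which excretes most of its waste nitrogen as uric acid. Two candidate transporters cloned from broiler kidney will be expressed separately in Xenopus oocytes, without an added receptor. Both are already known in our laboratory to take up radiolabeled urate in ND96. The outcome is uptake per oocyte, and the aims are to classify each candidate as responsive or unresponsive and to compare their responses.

**Primary condition.** Following expression in ND96, insulin exposure (30 minutes, 50 nM to 1 μM) and uptake (60 minutes, subject to linearity) will both take place at 25°C in K⁺-free medium. This contains 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES, pH 7.4. ND96 will serve only as a parallel comparator, since its K⁺ can obscure severalfold responses through the endogenous receptor and invert rankings.

**Estimates.** Water-injected background will be subtracted within each medium and treatment. Both the treated-to-untreated ratio and the absolute difference will be reported, because omitting K⁺ may alter the candidates' baselines unequally. Every ranking will specify its medium and measure.

**Validity.** A negative classification will require increased phospho-Akt and stimulated urate uptake by counter-anion-preloaded OAT10 in the same batch. PI3K dependence will be tested using 50 μM LY294002 with and without insulin.

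**Scope.** Applying this approach to avian proteins is an extrapolation, so we will first verify that each transports without external K⁺. Estimates will not be presented as effect sizes in birds.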